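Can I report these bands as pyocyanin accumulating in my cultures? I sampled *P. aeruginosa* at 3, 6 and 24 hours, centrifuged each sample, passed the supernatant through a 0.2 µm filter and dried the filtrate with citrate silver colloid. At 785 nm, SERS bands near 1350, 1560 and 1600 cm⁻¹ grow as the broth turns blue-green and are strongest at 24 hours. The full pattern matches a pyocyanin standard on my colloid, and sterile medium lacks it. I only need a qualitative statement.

The detail that matters is your 0.2 µm filter, because it means there were no cells in the drops you dried. You can read these spectra in the ordinary way, as showing pigment present in the broth.

Broth colour becomes misleading when washed bacteria themselves are dried with silver. Drying appears to release their contents, so pyocyanin can dominate a late exponential sample yet be insignificant in cells taken from a blue-green stationary culture. In that preparation, the signal need not follow accumulation in the medium. Your filtrate has no cells to release anything, so agreement between colour and signal is what you should expect.

Present the three spectra alongside the standard and the sterile medium blank, using the same colloid batch, volumes and acquisition settings. State that extracellular pyocyanin was detected and that its signal was greatest at 24 hours. There is no need for wash controls or an undried-cell comparison. If you later want concentrations, calibrate with standards prepared in your medium, since SERS intensity is not necessarily proportional to amount.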